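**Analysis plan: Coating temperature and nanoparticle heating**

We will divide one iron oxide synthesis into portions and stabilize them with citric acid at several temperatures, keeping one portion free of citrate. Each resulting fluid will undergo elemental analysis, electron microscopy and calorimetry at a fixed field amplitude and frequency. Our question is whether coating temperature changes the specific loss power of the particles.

The primary outcome will be power per gram of magnetic oxide. Warm acid can leave roughly half the iron in dissolved or ultrasmall forms that scarcely heat. Dividing by total iron could therefore make greater etching look like poorer particle performance. The extent is not well established across recipes, so we will measure every portion.

Frozen aliquots of the final fluids will be scanned to 5 T at 250 K. After removing diamagnetic backgrounds, we will extrapolate the high-field line to zero field to obtain m₀. Oxide concentration will be c = m₀/(σ × aliquot volume), where σ is the bare-core specific magnetization matched to each portion's post-treatment size.

Power will be heat capacity times warming rate, corrected for background and losses. We will divide it by c × heated volume, expressed in grams, and carry through the uncertainty in σ.

Elemental analysis will provide a check through F = 0.70c/(total iron concentration). Unless the citrate-free portion gives F near one, we will reexamine σ and the calibrations before comparing temperatures.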